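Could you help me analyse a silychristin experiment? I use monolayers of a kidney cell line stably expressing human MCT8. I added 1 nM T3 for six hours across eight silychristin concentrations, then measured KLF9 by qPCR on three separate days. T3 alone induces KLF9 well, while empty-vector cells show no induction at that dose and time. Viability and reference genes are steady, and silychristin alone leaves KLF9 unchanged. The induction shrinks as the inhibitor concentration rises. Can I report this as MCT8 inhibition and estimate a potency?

In brain organoids exposed for weeks, silychristin plus T3 can drive responsive genes higher than T3 alone, just as deiodinase inhibition can. Other transporters may keep admitting hormone there, and blockade has to be judged from T3 depletion in the medium. Your empty-vector cells show that your six-hour response depends on MCT8, with no other route supplying enough T3 to induce KLF9. You can read the decline in the usual way.

Start by normalising KLF9 to your reference genes and converting it to linear relative expression. Within each day, calculate the remaining response as 100 × (inhibitor with T3 − vehicle) / (T3 alone − vehicle).

Fit a four-parameter logistic curve against log silychristin concentration for each day, checking that your concentrations cover both plateaus. Then report the geometric mean of the three IC50 values with its confidence interval, treating days as the independent replicates.

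Describe the result as inhibition of MCT8-dependent KLF9 induction at 1 nM T3 over six hours, and show the empty-vector, inhibitor-only and viability controls beside the curve.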